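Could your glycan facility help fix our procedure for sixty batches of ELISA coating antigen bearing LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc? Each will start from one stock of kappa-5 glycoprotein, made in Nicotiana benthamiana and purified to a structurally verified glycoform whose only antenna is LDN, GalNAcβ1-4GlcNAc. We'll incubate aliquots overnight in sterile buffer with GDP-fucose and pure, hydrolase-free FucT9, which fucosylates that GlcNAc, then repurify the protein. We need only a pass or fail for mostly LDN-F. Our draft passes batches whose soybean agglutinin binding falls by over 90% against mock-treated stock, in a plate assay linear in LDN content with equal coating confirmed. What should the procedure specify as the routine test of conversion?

Soybean agglutinin recognises the terminal GalNAc of LDN, and adding fucose to the neighbouring sugar hinders that binding. Your test therefore measures the disappearance of starting material. That is a fair measure of product only if nothing else in the procedure can make the signal disappear, so it helps to go through what is in the tube.

An enzyme preparation could carry a hexosaminidase that removes GalNAc, which would look just like success. Yours is pure and hydrolase-free, and sterile buffer excludes microbial enzymes. Plant material can carry glycosidases too, but the stock is purified, and the mock-treated aliquot shares its history. Plants can also supply other antennae and core sugars, but you have verified that LDN is the only antenna, and the core is the same on both sides of the comparison. GDP-fucose, released GDP and FucT9 itself are removed by repurification, so they should not interfere with the lectin.

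Next comes the plate. Lost protein or poor adsorption would lower binding, but you confirm equal coating. A saturated or threshold-like response would distort the percentage, but yours is linear in LDN content. Any weak binding to LDN-F would make conversion look lower than it is, so it could not pass a bad batch. The only credible route to a 90% fall is therefore the intended fucosylation. Mass spectrometry or an LDN-F antibody would describe the product more directly, but would add little to this pass or fail decision.

Specify the soybean agglutinin assay as drafted, passing batches whose binding falls by more than 90% against mock-treated stock at equal coating. With this defined substrate and clean enzyme, I am confident that a pass means mostly LDN-F, and no further routine test is needed.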